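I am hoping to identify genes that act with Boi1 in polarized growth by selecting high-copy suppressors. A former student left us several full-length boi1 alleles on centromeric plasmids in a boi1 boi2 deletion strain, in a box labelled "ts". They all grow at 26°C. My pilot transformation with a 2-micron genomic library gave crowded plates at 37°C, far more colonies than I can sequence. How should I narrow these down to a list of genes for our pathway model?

Set those colonies aside, establish where each allele actually fails, and repeat the selection there, most likely at 35°C. Full-length boi1 mutants can stop growing at 35°C yet grow quite well at 37°C, so your pilot may have selected nothing. The suspected reason is that heat raises PI(4,5)P2, which supports a weakened pleckstrin homology domain. Moving to 38°C or 39°C cannot be assumed to help. This behavior is documented in only one strain background, so verify it in yours.

1. Measure the temperature on the shelves you will use.
2. Spot serial dilutions of each mutant carrying empty library vector, beside the parent, at 26°C, 33°C, 35°C and 37°C. Score after two days.
3. Choose an allele that grows well at 26°C and fails cleanly at a temperature the parent tolerates. Recovery on a hotter plate does not disqualify it.
4. Confirm that wild-type BOI1 rescues it, and sequence the allele.
5. Keep it full length and on its centromeric plasmid. Attempts to obtain these alleles by integration have failed, perhaps because expression is lower, and any new construct needs a new profile.
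6. Transform the library and select at the verified temperature. Put empty-vector plates on the same shelf in every batch, because a slight upward drift could restore growth and mimic suppression. Repeat any batch in which those controls grow.
7. Try high-copy CDC42 or CDC24 as a positive control. MSS4 and RHO3 are less dependable, since their rescue is partial and varies with the allele.
8. Recover each candidate plasmid, retransform fresh mutant cells, and retest beside empty vector at the same temperature. Sequence the inserts that pass and subclone them to find the responsible gene.

Only genes that restore growth where the empty-vector strain fails should go into your model.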